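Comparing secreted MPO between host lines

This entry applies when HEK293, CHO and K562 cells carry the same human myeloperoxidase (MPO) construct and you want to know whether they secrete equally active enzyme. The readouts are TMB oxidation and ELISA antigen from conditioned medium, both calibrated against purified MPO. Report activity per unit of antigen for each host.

1. Condition in light-shielded complete medium with catalase, renewing both daily. Otherwise, hydrogen peroxide permanently inactivates a different fraction of each host's MPO, which still registers as antigen.
2. Titrate catalase, starting near 0.5 µM, alongside untreated cultures. Choose one dose on every host's specific-activity plateau, because only differences remaining there suggest different enzyme.
3. Add 50 nM catalase at collection. This continues protection but cannot reverse earlier damage.
4. Capture MPO on antibody-coated plates and wash before developing, because leftover catalase destroys the peroxide that TMB oxidation needs. Measure antigen in separate wells.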